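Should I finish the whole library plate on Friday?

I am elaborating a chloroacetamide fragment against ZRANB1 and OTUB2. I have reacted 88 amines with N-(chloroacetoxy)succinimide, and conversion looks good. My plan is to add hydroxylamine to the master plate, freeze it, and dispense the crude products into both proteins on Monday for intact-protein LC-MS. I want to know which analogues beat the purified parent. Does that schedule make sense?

Keep hydroxylamine out of the master plate, because adding it commits both targets to it. It removes leftover ester, but it can also destroy the protein signal, and ZRANB1 is susceptible. No safe concentration has been established, and constructs may differ, so test both of yours.

Use Monday to give each protein four treatments: DMSO, hydroxylamine, and a mock reaction lacking amine both with and without the quench. Run the full assay, for example 24 hours at 4 °C, then compare raw protein intensities and adducts.

A protein that keeps its signal can have a daughter plate, freshly quenched at the concentration you tested. One that loses signal gets unquenched products, as long as the unquenched mock leaves it largely free of +76 Da chloroacetylation. If neither option works, cut the ester excess or purify.

Include reagent-only wells to measure background. Pick analogues whose single adduct exceeds the parent's at equal concentration, discard multiple labellers, and retest your picks purified. Rank each protein separately, since quenched and unquenched percentages cannot establish selectivity.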